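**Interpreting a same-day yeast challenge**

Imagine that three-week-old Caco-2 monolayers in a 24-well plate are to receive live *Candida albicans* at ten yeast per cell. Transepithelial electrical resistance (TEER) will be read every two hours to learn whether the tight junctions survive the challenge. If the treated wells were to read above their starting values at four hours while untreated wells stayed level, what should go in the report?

A quick write-up would say that the junctions had held or tightened, and it would be wrong. At this dose, ZO-1 staining develops gaps and membrane ZO-1 and occludin decline while TEER is going up. Live yeast, including harmless ones, produce a rise lasting about six hours. They may add resistance of their own as they collect on the surface. Repeating the readings will not resolve the matter, so set up the challenge as follows.

1. Start with monolayers that pass your TEER check before inoculation. Keep some free of yeast, and add a low-dose group and a *Saccharomyces cerevisiae* group to test the effects of dose and species.

2. At the start of exposure, bring the apical medium to 1 mg/mL Lucifer Yellow. Record basal fluorescence straight away as F(0), using 425 nm for excitation and 540 nm for emission.

3. Keep recording for no less than seven hours. Do not shorten this step, since a clear leak takes about that long to appear and stopping early can give a second false reassurance.

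4. Work out relative flux as 100 × (treated F(t) − F(0)) / (control F(t) − F(0)), taking the yeast-free wells as the control. Values that reliably exceed 100 mean the layer has become leakier.

5. Cover the waiting period with replicate wells. Stain for ZO-1 at roughly two hours, and prepare membrane extracts at two, four and six hours to blot for ZO-1 and occludin.

6. Measure cell death over the same period, because a dying monolayer passes dye too.

If junction proteins are lost and dye later leaks without extra death, report junction breakdown despite the higher TEER. If death also increases, report both and attribute the leak to neither alone. Report an intact barrier only for groups whose junctions and full flux course match the controls.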